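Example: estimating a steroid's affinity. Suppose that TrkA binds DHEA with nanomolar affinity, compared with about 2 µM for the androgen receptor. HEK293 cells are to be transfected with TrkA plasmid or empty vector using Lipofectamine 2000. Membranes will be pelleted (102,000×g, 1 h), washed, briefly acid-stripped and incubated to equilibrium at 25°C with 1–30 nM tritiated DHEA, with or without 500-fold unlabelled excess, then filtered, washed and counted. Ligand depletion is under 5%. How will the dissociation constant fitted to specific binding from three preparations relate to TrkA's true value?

My first question is whether anything besides TrkA could contribute displaceable binding. If transfection induced androgen receptors, I might credit their signal to TrkA. But with a dissociation constant of 2 µM, they would be only about 1.5% occupied at 30 nM DHEA, when a nanomolar TrkA site would be mostly filled. They would need to outnumber TrkA roughly tenfold to bend the fit appreciably. I have no reason to expect such induction, and these largely soluble receptors should mostly be lost when the membranes are pelleted and washed. Empty-vector membranes also reveal any binding caused by transfection itself.

I also wonder about DHEA dissociating during the filter washes. With quick, consistent washing, approximately the same fraction is lost at every concentration. That lowers the apparent number of sites while leaving the half-saturation point essentially unchanged.

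Since binding reaches equilibrium and depletion is under 5%, added ligand is a good measure of free ligand, and 1–30 nM brackets a dissociation constant of a few nanomolar well. I therefore expect the fitted value to match TrkA's true dissociation constant in these membranes at 25°C, within ordinary experimental error, with little specific binding in the empty-vector preparations.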